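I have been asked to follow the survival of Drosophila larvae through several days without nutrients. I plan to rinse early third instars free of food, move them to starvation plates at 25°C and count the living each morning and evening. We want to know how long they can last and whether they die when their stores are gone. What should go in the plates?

I would have used phosphate-buffered saline (PBS), but the medium could affect survival. In one fly genotype at least, adult females starved at 29°C die earlier on PBS than on mineral agar, where they last up to about ten days. That is 2% agar with only the published holidic diet's ions, trace metals and acetic acid buffer. Larvae may respond differently, so I will split one batch between the two, both at 2% agar. I will assay triglyceride and glycogen in dying larvae to judge depletion, and adopt mineral agar if it extends their survival.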